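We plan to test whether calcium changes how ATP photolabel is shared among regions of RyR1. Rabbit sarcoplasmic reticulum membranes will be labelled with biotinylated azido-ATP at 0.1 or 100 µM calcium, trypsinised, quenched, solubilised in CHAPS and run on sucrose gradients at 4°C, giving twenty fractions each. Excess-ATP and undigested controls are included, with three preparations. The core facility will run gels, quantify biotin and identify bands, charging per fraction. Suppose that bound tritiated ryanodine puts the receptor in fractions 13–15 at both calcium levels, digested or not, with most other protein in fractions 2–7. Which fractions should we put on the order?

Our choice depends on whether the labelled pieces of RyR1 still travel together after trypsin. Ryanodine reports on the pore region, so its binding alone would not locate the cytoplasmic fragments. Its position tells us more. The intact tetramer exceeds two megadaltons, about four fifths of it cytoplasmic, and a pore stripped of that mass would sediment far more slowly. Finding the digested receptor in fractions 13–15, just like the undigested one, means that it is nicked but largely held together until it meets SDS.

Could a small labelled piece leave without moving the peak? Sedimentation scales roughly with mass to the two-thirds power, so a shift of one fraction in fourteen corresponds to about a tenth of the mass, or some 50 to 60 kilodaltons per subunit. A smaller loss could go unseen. Would that matter to us? We are measuring shares of label, and these need not follow shares of mass. A 50-kilodalton piece containing an ATP site could be the most heavily labelled part of the receptor. If it came away in CHAPS, every remaining region would look more important than it is, and any effect of calcium on its release would resemble the result we are seeking. Whether this happens is unknown until we look.

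Such a piece would sediment slowly, probably with the bulk protein in 2–7. The abundant calcium pump also binds ATP, so neither position nor competition would tell us whose fragment a band was. Comparing digested and undigested peaks could flag a loss, but would leave it unidentified.

We will order coverage of all twenty fractions at both calcium levels, with controls, combining neighbours outside 13–15 into small pools to reduce the bill. The facility should identify competable bands in the upper pools as well as the peak. We will calculate regional shares from RyR1 label summed across the gradient, and check that total against the undigested receptor.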